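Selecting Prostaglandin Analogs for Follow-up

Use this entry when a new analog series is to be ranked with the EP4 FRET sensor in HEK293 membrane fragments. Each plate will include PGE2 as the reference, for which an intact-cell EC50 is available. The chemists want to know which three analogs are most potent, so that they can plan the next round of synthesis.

1. Test the reference before fixing the dilutions. PGE2 can be about 25-fold less potent in fragments, so doses borrowed from cells could make useful analogs look inactive. The shift isn't consistent between labs, so we measure ours.

2. Run cells and fragments with the same buffer, albumin and reader, so that only the preparation differs.

3. Add PGE2 at ten times its intact-cell EC50, then saturate. Divide the first response by the second. Cells must reach about 0.9, and extra PGE2 must add nothing to either sample, or the comparison is unreliable.

4. Keep the existing range if fragments also reach about 0.9. If they are nearly silent, review raw donor and acceptor baselines, because higher doses cannot repair an unresponsive sensor.

5. If fragments respond but fall short, fit a curve over 0.3 to 1,000 times the intact-cell EC50. A 10- to 30-fold rise is just a planning guess.

6. Set the analog dilutions from the verified range. Analogs need not shift alike, so fit each one and advance the three most potent, reporting their EC50s as fragment values.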